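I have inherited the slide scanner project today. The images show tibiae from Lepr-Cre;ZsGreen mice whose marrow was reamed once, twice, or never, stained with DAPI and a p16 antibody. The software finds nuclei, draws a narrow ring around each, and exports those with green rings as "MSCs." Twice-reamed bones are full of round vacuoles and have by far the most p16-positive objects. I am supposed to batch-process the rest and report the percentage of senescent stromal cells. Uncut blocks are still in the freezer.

What does a green ring actually tell me? It records ancestry. Those vacuoles are probably adipocytes descended from Lepr stroma, and a flattened adipocyte nucleus in its green rim would pass this filter. After repeated injury, such cells may well hold most of the p16, so the export could turn fat accumulation into apparent stromal senescence.

I need new sections with perilipin and LepR antibody alongside p16. I will give the classifier three bins for green cells: adipocyte, perilipin-negative LepR-positive stroma, and other. A flat scan leaves nuclear ownership ambiguous, so I will check that in confocal z-stacks.

For each mouse and bin, I want total cells N and positive cells P per marrow area. P/ΣP tells me where the signal sits, and P/N tells me how often that type is positive. I will compare N and P/N with unreamed controls, by sex. Only a higher stromal P/N would begin to support stromal senescence.

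The adipocyte expectation rests on little evidence, so my counts must decide. Meanwhile, I am renaming the column "p16-positive Lepr-lineage cells."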